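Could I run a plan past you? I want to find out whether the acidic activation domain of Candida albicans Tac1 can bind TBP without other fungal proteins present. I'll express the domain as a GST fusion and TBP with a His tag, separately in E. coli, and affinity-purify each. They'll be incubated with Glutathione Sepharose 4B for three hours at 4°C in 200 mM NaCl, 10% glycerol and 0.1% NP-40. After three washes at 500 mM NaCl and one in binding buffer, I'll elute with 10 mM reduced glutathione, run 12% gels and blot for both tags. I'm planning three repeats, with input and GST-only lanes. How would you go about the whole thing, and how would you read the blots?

Making both proteins in E. coli removes other fungal proteins, so the main question is whether something bacterial could bridge them. TBP can carry nucleic acid through purification, but a bridge must also grip the bait, and an acidic domain is a poor partner for DNA or RNA, especially at 500 mM NaCl. Those washes could strip a real but weak interaction, although activation domains also use hydrophobic contacts that tolerate salt. That mainly limits what a negative means.

I would run it as planned. Dialyse glutathione out of the purified baits, check their integrity by Coomassie, and load equal molar amounts of fusion and GST. Add the same amount of TBP to each, roughly 0.1–1 µM, keep the washes brief and consistent, and elute with the glutathione adjusted to pH 8. Run 5–10% input alongside, and probe the tags on separate blots because His-TBP runs near free GST.

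A reproducible His-TBP band with the fusion, absent or much weaker with comparable GST alone, shows that the domain binds TBP in vitro without other fungal proteins. Similar bands in both lanes indicate background sticking. If TBP appears only in the input despite good bait recovery, repeat with 200 mM washes before concluding that binding is undetectable.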